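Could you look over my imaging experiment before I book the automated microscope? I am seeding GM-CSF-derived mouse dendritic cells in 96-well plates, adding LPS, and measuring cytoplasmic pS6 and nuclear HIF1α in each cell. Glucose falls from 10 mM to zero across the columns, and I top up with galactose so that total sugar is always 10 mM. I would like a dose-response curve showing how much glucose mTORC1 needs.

Leave out the top-up, because it could flatten your curve. With galactose replacing glucose, these cells stop releasing nitric oxide and regain respiration, so AMPK stays idle and pS6 stays bright. Nuclear HIF1α would still fade, but it has its own glucose requirement and cannot stand in for mTORC1.

1. Give the whole plate 8 hours of LPS in ordinary medium, then wash thoroughly.
2. Fill the columns with 10, 5, 2, 1, 0.5 and 0 mM glucose as the sole sugar, using dialysed serum. Fit your curve to these wells only.
3. Reserve separate wells for 10 mM galactose, for glucose plus galactose, and for glucose with 20 nM rapamycin. The first two should retain pS6, and the last sets your baseline.
4. Fix about 20 hours later, using a fixable viability dye to exclude dead cells.
5. Blot parallel cultures to confirm that pACC goes up as pS6K goes down.

The pattern is known from qualitative blots, so your plate must establish the threshold. Avoid overcrowding, since oxygen-starved cells may activate AMPK even in galactose.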